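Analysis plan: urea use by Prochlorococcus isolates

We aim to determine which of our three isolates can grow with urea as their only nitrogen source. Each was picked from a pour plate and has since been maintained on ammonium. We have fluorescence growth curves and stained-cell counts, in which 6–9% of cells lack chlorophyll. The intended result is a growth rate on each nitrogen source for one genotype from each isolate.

Purification must come first, because the unpigmented bacteria could convert urea to ammonium and feed an isolate that cannot use it. Further pour plating often leaves contaminants, probably because they swim through the gel, while liquid dilution deprives Prochlorococcus of bacterial support.

1. We will prepare 0.3% low-melting-point seawater agarose with Pro99, 1 mM fresh sulfite, and 6 mM bicarbonate, adding live Henriciella at 35°C to 100,000 cells/mL.

2. A 0.2 µm polyethersulfone filter, laid down just before spotting, will keep these helpers underneath while permitting chemical exchange.

3. We will apply 10 µL drops averaging 5, 2.5, and 1.25 cyanobacteria and dry them fully in sterile airflow to immobilize contaminants.

4. After four to six weeks, we will pick separate colonies from the most dilute spots. Colony numbers near the input will support clonality.

5. Only lines that pass marine broth and SYBR Green checks, including after scale-up, will enter the comparison of urea, ammonium, and no added nitrogen.

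Some Prochlorococcus strains resist this purification. If only undiluted control spots grow, we will change helpers. Urea use will be reported as unresolved for any isolate that remains mixed.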